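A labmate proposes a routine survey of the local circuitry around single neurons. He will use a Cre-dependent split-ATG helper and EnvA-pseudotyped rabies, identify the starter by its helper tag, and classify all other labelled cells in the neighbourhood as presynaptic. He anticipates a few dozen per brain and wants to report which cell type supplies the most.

A few dozen cells, all near the injection, is few enough for background to decide the answer. In mouse dorsal hippocampus, low-dose helper allows up to about 20 cells to be labelled without Cre, and lacking clear tag, they resemble inputs. Other preparations may give more or fewer.

He should add several no-Cre animals, matched for virus lots, doses and survival time, then deduct their highest local count from both his leading cell type and his total. He should name that type as the main source only if it still leads.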